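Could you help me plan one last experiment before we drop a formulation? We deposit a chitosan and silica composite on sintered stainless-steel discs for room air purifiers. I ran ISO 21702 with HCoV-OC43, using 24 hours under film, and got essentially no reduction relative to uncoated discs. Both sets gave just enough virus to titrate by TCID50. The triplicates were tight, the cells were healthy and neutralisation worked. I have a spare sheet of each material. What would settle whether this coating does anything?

Keep the formulation for now. Your comparison shows only that it does no better than steel, and bare steel filter can cut recoverable OC43 by upwards of four log over a wet day. Your low control titres make that worth checking.

1. Set up coated and uncoated specimens again, adding at least three empty sterile plastic dishes. This addition matters most, because it separates the steel's effect from ordinary decay. Give everything the same inoculum, film, incubation and recovery.

2. Recover extra uncoated specimens straight after inoculation to obtain the baseline, U₀.

3. At 24 hours, titrate the plastic (P), uncoated (U) and coated (C) samples. Convert all four groups to mean log₁₀ titres per cm².

4. Calculate U₀ − P for natural decay, P − U for the steel's activity, P − C for the coated article's activity and U − C for the standard result.

5. Check the absolute titres against your detection limit and the standard's minimum control recovery. If U is close to P and comfortably measurable, the standard comparison suffices. If both have collapsed, shorten the exposure. If U is far below P, suspect the steel and continue.

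6. Cut 2.5 cm squares from both sheets. Put 75 µL of virus on each and on plastic, and leave them uncovered in the safety cabinet until dry, roughly three hours. Recover and titrate.

7. Confirm that U now remains near P. Only then can you assign U − C to the coating. Brief drying can leave steel inactive while a coating still works, but support for this is limited to one filter material, so your discs need their own check.

In your report, mark P − C as a departure from ISO 21702 and note that exposed metal may contribute. Virus retained in the pores also lowers recovery. Finally, your coated discs could prove active and still be worse than bare steel when wet.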